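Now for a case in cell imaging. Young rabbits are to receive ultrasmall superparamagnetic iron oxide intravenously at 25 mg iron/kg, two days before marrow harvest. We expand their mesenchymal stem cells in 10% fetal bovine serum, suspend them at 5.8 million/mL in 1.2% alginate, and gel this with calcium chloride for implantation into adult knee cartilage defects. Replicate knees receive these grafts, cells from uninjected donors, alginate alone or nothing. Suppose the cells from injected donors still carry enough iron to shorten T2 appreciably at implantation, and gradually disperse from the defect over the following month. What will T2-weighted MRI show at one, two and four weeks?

Let's follow a cell. It takes up iron in the marrow, stores it in lysosomes, and shares it among its daughters in culture. Could that load harm it? Heavy loading can slow growth, but uptake in the donor followed by expansion should leave a modest dose. To change our images, the label would have to cause substantial death or alter dispersal, and we are given that the cells carry enough iron and do disperse.

Next our cell meets alginate, a brief calcium bath and a poorly nourished defect. Some neighbours may die, leaving iron in the gel or in macrophages. That could prolong the darkness, but most of the label would have to stay behind to hide the departure of the cells. Division is limited in alginate, so rapid dilution is also unlikely.

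Around the cell, surgical blood can produce dark spots too. However, our control knees undergo the same surgery, and patchy bleeding is unlikely to mimic a consistent darkening confined to labelled grafts.

So at one week we expect the labelled graft to be distinctly dark, with shorter T2 than the relatively bright, water-rich unlabelled and alginate-only grafts. At two weeks it should still be darker, but less so. By four weeks its signal and T2 should approach control values, perhaps with residual dark foci. Empty defects will show fluid or repair tissue. The fading follows loss of iron from the defect, while confirming that the remaining cells are alive needs histology.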